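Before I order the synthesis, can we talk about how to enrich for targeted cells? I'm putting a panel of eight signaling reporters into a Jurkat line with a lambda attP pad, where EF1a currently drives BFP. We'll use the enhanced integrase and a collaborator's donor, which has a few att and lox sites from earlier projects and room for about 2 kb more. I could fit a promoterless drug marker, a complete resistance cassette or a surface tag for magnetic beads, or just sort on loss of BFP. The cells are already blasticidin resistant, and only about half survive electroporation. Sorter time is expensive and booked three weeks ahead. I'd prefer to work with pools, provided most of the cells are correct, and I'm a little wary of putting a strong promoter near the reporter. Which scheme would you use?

I'd use promoterless puromycin resistance, placed just after the donor's attB so that integration puts it under the pad's EF1a. Random integrants rarely survive, so pools should be mostly correct, and it takes only about 1 kb with a polyA. Give it its own Kozak and ATG if attP lies before BFP's start codon, or use an in-frame 2A if it lies after, checking the junction for stray starts and stops.

Before ordering, sequence the whole donor and remove every att site except that attB. Look especially for attL, which the enhanced integrase IntC3 tends to choose over attB as attP's partner, though this may vary between pads. The whole plasmid then goes in through attL, so BFP still turns off but your marker is separated from EF1a and selection may fail. The lox sites are harmless without Cre. EF1a will still be near the reporter, so spend the remaining space on a transcriptional pause element and an insulator, and check background and induction with one reporter before building all eight.

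Let the cells recover for three to four days after electroporation, then select for seven to ten days, usually at 0.25 to 1 µg/ml, set by a kill curve. Include a no-integrase control, and check pools by BFP loss and both junction PCRs.

A promoterless surface tag is the best alternative if drug selection proves too harsh, though rare cells may need two bead rounds. A complete cassette adds a promoter and selects random integrants. BFP sorting also collects silenced cells, so I'd save it for cleanup.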